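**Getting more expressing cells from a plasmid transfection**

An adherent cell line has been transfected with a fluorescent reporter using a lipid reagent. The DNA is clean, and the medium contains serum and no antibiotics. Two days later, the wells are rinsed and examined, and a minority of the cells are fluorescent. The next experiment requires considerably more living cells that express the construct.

Calling this poor delivery may be a mistake, because the rinse discarded any cells that died and detached. Sensitive lines can lose over half their cells to lipofection, much of it through caspase-dependent apoptosis. Mild medium does not directly stop that process. **Block caspases before adding the complexes, and keep them blocked.** Both survival and the expressing fraction can rise substantially, although the reason for better expression is unresolved.

1. Confirm that you are not studying apoptosis or another process that requires caspases. If you are, do not use this treatment.
2. Prepare the pan-caspase inhibitor Q-VD-OPh at 50 mM in DMSO. Z-VAD-FMK is another option.
3. Bring the complete medium to 100 µM inhibitor. Stock volume = final concentration × well volume ÷ stock concentration, so a 500 µL well takes 1 µL and contains 0.2% DMSO.
4. Wait 20 minutes, then add the complexes to that same medium.
5. Maintain the inhibitor until readout or 48 hours, whichever is sooner, and supplement any replacement medium. For longer experiments, you can then wash twice and return to ordinary medium.
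6. On the first attempt, run triplicates with matched DMSO and untransfected controls. Include 10 and 30 µM, since 100 µM may be more than you need.
7. Combine floating and attached cells, count them, and measure dye exclusion and fluorescence. Calculate total cells × viable fraction × positive fraction among viable cells, and choose the smallest dose that gives the full yield.
8. Verify the block by looking for less PARP cleavage or fewer cells with sub-G1 DNA content.

Expect less improvement if few cells die or if they die independently of caspases. The evidence is confined to a couple of human cancer lines with Lipofectamine 2000. Benefits for primary cells, other reagents, RNA delivery, long-term growth and clinical use are unestablished. Treat signaling results with care, since surviving cells may still be stressed.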